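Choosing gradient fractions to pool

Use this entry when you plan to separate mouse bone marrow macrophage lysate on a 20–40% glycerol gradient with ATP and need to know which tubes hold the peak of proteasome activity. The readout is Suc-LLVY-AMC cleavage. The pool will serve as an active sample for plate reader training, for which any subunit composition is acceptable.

Normal cleavage misleads when taken as proof of PA28 or LMP7. PA28 loss barely registers here, and LMP7 results differ between labs, so such claims need blots and local knockout checks. This pool only has to be active, which the assay measures directly.

1. Assay equal fraction volumes with 100 μM substrate, so that tubes are comparable.
2. Subtract a buffer blank to remove background.
3. Plot initial rates against fraction number to locate the proteasome peak.
4. Pool the peak tubes and use them, since they hold the activity you need.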